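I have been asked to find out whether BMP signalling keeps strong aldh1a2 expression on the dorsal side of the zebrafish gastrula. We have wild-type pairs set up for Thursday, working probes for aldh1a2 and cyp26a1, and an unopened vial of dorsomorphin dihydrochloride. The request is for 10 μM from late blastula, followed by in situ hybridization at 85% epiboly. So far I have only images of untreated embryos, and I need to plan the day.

What would I conclude if the staining did not change? I would want to say that BMP is dispensable, but that assumes the drug worked. My easiest option, dosing eggs as collected, puts that in doubt. This water-dissolved salt reportedly dorsalizes much less at 10 μM when embryos are still in their chorions. So the chorions must come off first. Restricted access is only the likely explanation, and the observation is unquantified and from one laboratory. I can check it by leaving some siblings intact, with and without drug.

Beforehand, I will make a 10 mM stock in water and freeze aliquots at −80°C. Bare embryos tear on plastic, so I also need dishes thinly coated with 1% agarose in E3.

At about 3 hours post fertilization, I will put the treatment group, controls and spares in 0.5 mg/mL pronase. As soon as swirling collapses the first chorions, I will wash three times in E3. From there they stay submerged and travel only by wide, fire-polished glass pipette.

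At sphere to dome, about 30 embryos go into 5 mL of E3 plus 5 μL of stock, with minimal carryover. Controls get 5 μL of water. I will keep them dark at 28°C until 85% epiboly, fix overnight in 4% paraformaldehyde at 4°C, then wash and store in methanol.

I expect moderate dorsalization, with strong aldh1a2 spreading towards the ventral midline and ventral cyp26a1 missing. I must score that domain separately from the margin and anterior neurectoderm. A few live siblings should be elongated at early somite stages and have tail defects on Friday. If the response is feeble, I will verify that the chorions were gone before dosing, since adding more drug invites off-target effects.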